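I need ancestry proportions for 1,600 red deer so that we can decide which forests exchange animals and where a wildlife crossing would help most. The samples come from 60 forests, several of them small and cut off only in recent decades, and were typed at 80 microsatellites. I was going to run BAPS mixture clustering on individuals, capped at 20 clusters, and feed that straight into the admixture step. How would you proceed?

Secure the clusters first, because an overlooked herd will be assigned other herds' ancestry and may look well connected. Your cap also coarsens the starting partition, which can hide small, barely diverged herds in every run.

Cluster the forests as groups and treat their best log marginal likelihood as the minimum acceptable score. With identical data and model, rerun individuals at caps such as 100, 300, 500 and 800, or begin from the forest partition if supported. Once scores reach that minimum and stop climbing, estimate admixture from the best partition.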